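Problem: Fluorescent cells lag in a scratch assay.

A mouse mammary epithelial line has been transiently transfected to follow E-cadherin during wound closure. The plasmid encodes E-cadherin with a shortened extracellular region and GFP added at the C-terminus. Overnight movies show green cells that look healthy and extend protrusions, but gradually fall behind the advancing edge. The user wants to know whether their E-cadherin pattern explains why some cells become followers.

Calling these cells natural followers could mistake an effect of the plasmid for biology. A cadherin that cannot adhere but retains its tail is built like a dominant negative. It probably competes with native cadherin for catenins, and it can stop cells without making them look sick. Switching to overexpressed full-length protein may also stall them.

Remedy: Rebuild the insert so that GFP takes the place of the tail, leaving only the few charged residues next to the membrane. Outside the cell, omit EC2–EC4 while preserving the signal peptide, prodomain, EC1 and EC5. Leave the transmembrane segment intact. The aim is a passenger that associates laterally with the line's own E-cadherin.

Verification: Repeat the scratch and compare the speed and direction of the greenest cells with untransfected neighbors. Include a known dominant negative to show that the assay detects interference. Test colocalization and co-immunoprecipitation with full-length E-cadherin carrying another tag. These checks matter because the design rests on sparse evidence from fish neurons. It cannot report in an E-cadherin-null line.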